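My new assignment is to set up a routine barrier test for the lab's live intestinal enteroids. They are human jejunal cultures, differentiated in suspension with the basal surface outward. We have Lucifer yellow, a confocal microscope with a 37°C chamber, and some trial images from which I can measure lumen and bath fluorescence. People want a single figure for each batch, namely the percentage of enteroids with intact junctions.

I should score whether each lumen loads, retains and releases the dye. Apical pumps face inward here and can concentrate Lucifer yellow behind sound junctions, with BCRP the likely carrier. Failing the bright ones could mean failing our healthiest enteroids.

The evidence is thin and other groups' findings are mixed, so I need a pilot showing that ours accumulate dye, with a Ko143 sample to test BCRP. I'll also stain for polarity and count small, thin-walled spheres separately.

For each batch, I'll load at 100 µM and 37°C to the plateau, starting with 30 minutes. Then I'll watch about 40 enteroids for 90 minutes in medium containing calcium. With R as lumen divided by nearby bath, retention is R(t)/R(0), measured from the end of loading. Finally, 30 minutes in EDTA exceeding the divalent cations should pull R down toward one.

My pass mark goes between the untreated and EDTA populations. Lumens that never brighten stay unclassified. I'll include a bath washout too, in case ongoing pumping is covering a slow leak.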